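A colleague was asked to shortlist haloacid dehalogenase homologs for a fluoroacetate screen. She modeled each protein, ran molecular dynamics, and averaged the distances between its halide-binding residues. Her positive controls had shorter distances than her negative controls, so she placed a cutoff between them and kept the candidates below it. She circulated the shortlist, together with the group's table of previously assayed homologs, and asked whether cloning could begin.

The shortlist should be rebuilt with the rejected candidates restored. A few controls can differ in pocket size by chance, and compactness does not reliably distinguish defluorinators across this family. Choosing by clade would not repair it. Residues beyond the active site, particularly at the C-terminus, help determine specificity.

She should align the assayed positives and negatives with all candidates using a structure-aware method, retaining both termini. After removing invariant columns and one-hot encoding the rest, she should fit a 1,000-tree random forest, tuned by cross-validation. This approach has had little prospective testing, so she should withhold whole sequence clusters, with mutants beside their parents, and compare it with nearest-homolog prediction. If both do poorly, diversity should decide.

Otherwise, most cloning slots should go to dissimilar candidates with probabilities above roughly 0.8, and a few to lower scorers. Assaying chloroacetate beside fluoroacetate will show which negatives are working enzymes. Hits need confirmation with purified protein and ion chromatography before she retrains.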